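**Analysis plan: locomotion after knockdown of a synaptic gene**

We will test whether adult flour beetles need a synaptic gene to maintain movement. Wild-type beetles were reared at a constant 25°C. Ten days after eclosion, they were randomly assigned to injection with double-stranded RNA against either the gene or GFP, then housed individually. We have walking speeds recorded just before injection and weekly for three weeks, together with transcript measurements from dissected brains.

Developmental damage can imitate adult decline when an inherited RNAi construct is incompletely repressed, as with nSyb-Gal4 and Gal80-DD in flies reared on trimethoprim at 25°C. These beetles first encountered the RNA as adults, so knockdown cannot have affected their development, and rearing needs no change.

We will confirm transcript depletion, then model speed using treatment, time and their interaction, with a random effect for beetle. We will report the interaction and its confidence interval, interpreting a greater decline after target knockdown as evidence of an adult requirement.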